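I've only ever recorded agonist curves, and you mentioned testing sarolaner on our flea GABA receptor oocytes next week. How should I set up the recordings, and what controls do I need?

Use your usual two-electrode voltage clamp setup, but hold GABA constant near its EC50 and vary the sarolaner. Check that EC50 on the same batch of oocytes, clamp at about -60 mV in your normal saline, and aim for responses of roughly 0.5 to 2 µA. Apply GABA just long enough to reach a peak, usually 10 to 20 seconds, every 2 minutes until three responses agree within 10%.

Next, perfuse sarolaner alone for 3 to 5 minutes, watching the holding current, and resume the pulses with drug in both the GABA and the wash. Isoxazoline block builds slowly, so measure once the responses plateau. Washout is poor, so work upwards in concentration on each oocyte. Start with tenfold steps from 0.1 nM to 1 µM, then use threefold steps around the midpoint. If recordings won't stay stable that long, use one concentration per oocyte with a fixed exposure.

Make a 10 mM stock in DMSO, dilute serially in DMSO, and add to saline on the day, keeping every solution at 0.1% DMSO. Prepare control and drug solutions from one batch of GABA. Sarolaner is lipophilic, so use glass reservoirs and PTFE tubing, and clean with ethanol, where the parts tolerate it, followed by saline between oocytes.

Your essential control is vehicle alone on separate oocytes for the whole protocol, since rundown looks just like slow block. Also include a few uninjected oocytes and a positive control such as 10 µM picrotoxin. If your clone carries the dieldrin resistance substitution, picrotoxin will be weaker, and 1 µM fluralaner is the better choice.

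Express each plateau response as a percentage of that oocyte's baseline, correct for vehicle drift and fit a Hill curve. Aim for five or six oocytes per concentration across at least two frogs, and report the GABA concentration and exposure time with the IC50. A vehicle run this week will show how long your oocytes last.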